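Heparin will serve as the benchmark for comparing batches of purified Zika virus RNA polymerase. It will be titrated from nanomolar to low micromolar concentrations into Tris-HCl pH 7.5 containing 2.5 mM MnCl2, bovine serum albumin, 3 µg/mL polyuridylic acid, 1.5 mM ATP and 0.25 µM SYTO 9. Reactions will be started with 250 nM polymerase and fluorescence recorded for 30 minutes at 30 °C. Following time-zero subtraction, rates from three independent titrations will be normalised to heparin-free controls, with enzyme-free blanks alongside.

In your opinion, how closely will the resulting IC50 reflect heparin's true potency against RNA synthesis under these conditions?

Let's start with what this readout was built for: following duplex RNA formation while adding small molecules that ignore the dye and greatly outnumber the enzyme. Heparin is a long polyanion and a tight binder, so we should check both assumptions.

First, could it capture cationic SYTO 9 and dim the signal while synthesis continues? Time-zero subtraction and enzyme-free blanks would miss that, so we need a sense of scale. Taking roughly 15 kDa per chain, 100 nM heparin is 1.5 µg/mL, or roughly 10 µM negative charge, similar to the template. To mislead us, it would have to compete with duplex RNA for dye at concentrations that leave the polymerase active. But the dye gains affinity by stacking with bases, which heparin lacks, and 2.5 mM manganese screens simple electrostatic attraction. The polymerase, with its extended basic channel, should be captured first. Any dimming should mainly affect the top doses, where little synthesis remains.

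Second, we have 250 nM enzyme, so binding may deplete free heparin. That could put the IC50 well above the dissociation constant, but it would still be the concentration needed to halve synthesis in this mixture.

So we should expect the IC50 to reflect real inhibition closely under these conditions, probably within ordinary assay variation. Adding heparin to preformed poly(A)–poly(U) and dye would confirm that cheaply. For batch comparisons, we should fix the heparin lot and the enzyme and template concentrations, and avoid treating the number as a binding constant.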